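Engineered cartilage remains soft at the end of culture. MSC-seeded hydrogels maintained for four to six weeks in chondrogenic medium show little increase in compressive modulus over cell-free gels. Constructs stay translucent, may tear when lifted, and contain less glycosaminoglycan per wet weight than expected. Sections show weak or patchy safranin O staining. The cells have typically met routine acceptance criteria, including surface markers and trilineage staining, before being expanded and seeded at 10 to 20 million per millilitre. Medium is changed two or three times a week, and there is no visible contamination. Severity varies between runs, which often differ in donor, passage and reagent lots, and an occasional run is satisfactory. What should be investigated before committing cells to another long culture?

First test whether the cells can still make cartilage at the passage you seed. Donor variation and loss of potency during expansion are the likeliest causes, and neither surface markers nor earlier trilineage staining predicts matrix output well. If acceptance rested on Alcian blue monolayers, check the images for blue matrix between the cells, since poor lines can pass on stain held inside them.

Make 250,000-cell pellets from candidate cells and a proven reference, each in current medium and medium from fresh or proven lots. Measure glycosaminoglycan per DNA, safranin O and collagen II at 14 to 21 days. Run a few small gels alongside.

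If only the candidate fails, change donor or use passage 2 to 3 cells, expanded below confluence in a tested serum lot with 1 to 5 ng/mL FGF-2.

If both fail in current medium but recover in fresh, suspect TGF-β or ascorbate. Use serum-free, high-glucose DMEM with ITS+, pyruvate, 40 µg/mL proline and 100 nM dexamethasone, adding 10 ng/mL TGF-β3 and 50 µg/mL ascorbate-2-phosphate at each feed. Store TGF-β in single-use aliquots with carrier protein.

If pellets succeed but gels fail, examine live/dead staining in cross-sections on days 1 and 7. Early death suggests encapsulation damage, so use gentler crosslinking. A poor centre calls for thinner gels and more medium, at least 1 mL per million cells per feed. Matrix trapped around cells calls for a looser or degradable gel.

Commit only a cell bank and reagent lots that have passed together.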